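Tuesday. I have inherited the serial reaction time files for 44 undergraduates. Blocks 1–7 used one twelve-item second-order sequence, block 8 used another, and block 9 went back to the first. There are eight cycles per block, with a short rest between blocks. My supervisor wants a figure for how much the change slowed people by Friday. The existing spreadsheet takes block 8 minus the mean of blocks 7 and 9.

What does that subtraction contain? By the second or third cycle of block 8, people will be revising their predictions, so most of it reflects partly adapted performance. Then they have to switch back, making early block 9 slow. Both effects probably shrink my number.

I need each person's median correct RT per cycle, plotted across blocks 7–9. Before looking, I'll fix "early" as trials 3–26, since the first two can't be predicted, and "late" as trials 73–96.

My initial cost will be early block 8 minus late block 7, using medians. If the rests affect how training blocks start, I'll subtract early block 7 instead. For adaptation, I'll take early minus late in block 8 and remove the same difference in block 7. Recovery gets its own column, and only cycles 4–8 of block 9 can enter a drift correction.

I'll keep a whole-block cost against the same baseline to estimate the dilution. These windows are borrowed from thin gaze evidence, so if block 8 is flat, I'll favour that more precise score.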